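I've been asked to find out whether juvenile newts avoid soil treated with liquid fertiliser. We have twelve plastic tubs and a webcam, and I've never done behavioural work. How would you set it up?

I'd run a two-choice test, with one newt per tub and fertilised soil on one half, water-treated soil on the other. Use eight tubs for that and four as controls with water on both halves, which reveals any side preference. Get ethical approval and any species permits first.

Press about 2 cm of sieved, unfertilised topsoil into each tub, with a plastic strip sealed across the floor and flush with the soil surface to stop seepage. Apply the fertiliser at the label rate, scaled to area, and give the other half the same volume of dechlorinated water. Matching moisture throughout matters most, because newts will choose the damper side. Leave out shelters, alternate which end is treated, and fit tight mesh lids, as juveniles climb plastic easily.

Work at about 15 to 18 °C in dim, even light by day and infrared at night, with the webcam directly overhead (many block infrared, so you may need a night-vision one). Wearing wet nitrile gloves, put each newt under a cup on the midline for five minutes, release it, and take a picture every 15 minutes for 24 hours. Duration matters more than frequent pictures, because animals may sit still or explore at first, so a short test can miss avoidance. Check regularly that the soil is still damp, and remove and rinse any animal that writhes or becomes unresponsive. Aim for about 24 test animals and 12 controls, which is three rounds, using each newt once and washing the tubs and replacing the soil in between. Try a couple of tubs first, since brown newts can be almost invisible on soil.

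Score the pictures by hand, ideally without knowing which side was treated. Calculate each newt's proportion of time on the fertiliser, then compare these values with 50% using a one-sample t-test, and report the confidence interval. Each animal counts as one replicate, however many pictures you take.

Plot the results by hour too, and record for longer if they're still drifting or the newts just sit where they first stop. If you can't see them, put an identical shelter on each half and note where each animal is in the morning, although that needs more newts. Once you find avoidance, try half and quarter rates to see where it fades.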